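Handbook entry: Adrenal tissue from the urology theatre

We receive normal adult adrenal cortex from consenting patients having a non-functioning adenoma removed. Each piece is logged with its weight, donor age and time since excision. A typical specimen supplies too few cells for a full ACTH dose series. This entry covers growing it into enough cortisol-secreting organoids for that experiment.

1. Treat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, then rinse twice with PBS. This prevents attachment.
2. Release cells from minced cortex with 1,000 U/mL collagenase I for 30 minutes at 37°C. Quench with 10% serum and strain at 70 µm.
3. **Seed about 30,000 cells per well without Matrigel.** In domes they grow adherently and most are lost at passaging, probably because gel impedes their self-assembly.
4. Use advanced DMEM/F-12 with B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. For growth and integrity, add WNT3A (200), R-spondin1 (500), EGF (50), FGF2 (50), FGF7 (25) and FGF10 (100), all in ng/mL.
5. Feed every three days, keeping the floating aggregates. Spreading cells suggest faulty coating.
6. Set splits from cells recovered divided by cells seeded. Run the ACTH series by passage three, because expansion then drops.

Support for this default is narrow. Anyone needing a matrix should first compare recovery after passaging a spare aliquot.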